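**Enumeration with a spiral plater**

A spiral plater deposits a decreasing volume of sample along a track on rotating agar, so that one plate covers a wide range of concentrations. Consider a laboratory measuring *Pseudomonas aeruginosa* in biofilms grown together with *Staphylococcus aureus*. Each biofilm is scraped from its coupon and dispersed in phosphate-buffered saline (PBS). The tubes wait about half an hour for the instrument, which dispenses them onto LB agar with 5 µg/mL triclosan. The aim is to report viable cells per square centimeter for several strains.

The liquid in the tubes and the agar on the turntable must be chosen together. Although *P. aeruginosa* is intrinsically resistant to triclosan, half an hour in PBS can prevent many living cells from forming colonies on LB-triclosan agar. In cultures, expect to lose from about a quarter to about three quarters, depending on the strain. Automated dispensing does nothing to undo that exposure.

The loss also seems to vary with plating density. Since a spiral plate deliberately spans many densities, its sectors may give conflicting estimates, and a single correction factor cannot be trusted.

The simplest remedy is to load Vogel–Bonner minimal (VBM) agar without triclosan. It selects by metabolism and recovers PBS-exposed cells well. Where triclosan plates are required, use LB broth for every rinse, dispersal and dilution, and keep the queue short and the tubes cool to limit growth. Then proceed as follows.

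1. Establish recovery with three independent cultures of each strain. Hold portions in PBS and in LB for the real waiting time and at the real temperature, then spiral each onto plain LB and the selective agar.
2. Divide selective counts by plain counts, and adopt a pairing whose ratio is near one. A control taken straight from broth cannot reveal the loss.
3. Plate a biofilm of *S. aureus* alone to confirm that it is suppressed.
4. Disperse each test biofilm in a measured volume and plate at least two tenfold dilutions.
5. Calculate CFU/cm² as colonies counted × dilution factor × suspension mL ÷ (mL deposited in the counted sectors × coupon area in cm²).
6. Check that sectors and dilutions give similar estimates. If counts collapse on triclosan, repeat on VBM.

The effect is documented by only one laboratory, and its size in spiral-plated biofilms is uncertain. Its mechanism is unknown, so saline or another buffer needs the same recovery check before use.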